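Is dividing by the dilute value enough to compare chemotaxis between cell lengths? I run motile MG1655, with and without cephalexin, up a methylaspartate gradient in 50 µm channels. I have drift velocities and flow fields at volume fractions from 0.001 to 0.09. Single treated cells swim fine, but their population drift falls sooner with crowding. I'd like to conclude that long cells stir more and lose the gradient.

Not yet, because clumping could also lower drift. Cephalexin can greatly enhance autoaggregation in E. coli that express Antigen 43. Clumps form mainly when encounters are frequent, so your dilute reference contains almost none of the effect you need to remove. The size and direction of the resulting bias are not established, which rules out a numerical correction.

Examine treated and untreated samples at 0.09 after your longest run. If they clump through Antigen 43, redo both series in a flu knockout. Show that the untreated knockout reproduces the parent's flow and drift, and that the lengthened knockout swims properly as separate cells.

Then compute drift/(motile fraction × v₀²), measuring swimming speed v₀ at every density. Divide by each length's dilute value and plot against collective amplitude, the peak of the normalized flow spectrum above its dilute baseline. A shared curve would suggest that length acts through flow.

Your conclusion could reverse. Without adhesion, longer cells may stir less and retain more chemotaxis at this depth, though support across strains is thin.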